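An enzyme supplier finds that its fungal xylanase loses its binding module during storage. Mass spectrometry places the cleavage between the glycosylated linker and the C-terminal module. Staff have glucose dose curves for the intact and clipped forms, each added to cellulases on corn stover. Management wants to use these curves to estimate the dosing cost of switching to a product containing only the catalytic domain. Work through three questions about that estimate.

The clipped enzyme still carries its glycosylated linker, whereas the proposed product would not.

**1. Why might the existing curves give the wrong cost?**

A leftover linker can hinder biomass hydrolysis even when stability and soluble-xylan activity are normal. The clipped form could therefore overstate the new product's required dose severalfold. Reports conflict, so the supplier must check directly.

**2. What should be made?**

Staff should express intact, linker-retaining and domain-only proteins in one host. The last should end a few residues past the final catalytic helix, because closer cuts risk instability. They should measure melting temperatures and assay well below all three.

**3. Which number belongs in the budget?**

Titrate each protein over a hundredfold molar range into fixed cellulases at process solids. Interpolate the dose D giving equal glucose at a fixed time, using several targets with uncertainties. Budget with D(domain only)/D(intact), multiplied by the relative production cost per mole. D(linker-retaining)/D(domain only) shows how far the original estimate would have been off.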